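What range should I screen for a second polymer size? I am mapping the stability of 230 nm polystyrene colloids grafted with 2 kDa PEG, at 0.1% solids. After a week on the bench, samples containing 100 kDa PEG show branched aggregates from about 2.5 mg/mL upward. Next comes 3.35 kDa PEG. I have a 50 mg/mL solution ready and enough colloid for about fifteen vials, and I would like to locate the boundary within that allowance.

A boundary like yours appears because free coils cannot fit between closely approaching particles. The surrounding solution then presses the particles together, and they flocculate when this depletion attraction becomes strong enough. Shorter chains are more numerous per gram but act over a shorter distance. For hard spheres those effects nearly cancel, suggesting that the dose should barely change.

PEG-grafted particles need far more than that argument implies, possibly because small coils enter the coating and its soft repulsion masks their attraction. Your present solution would probably leave every vial dispersed, even before allowing for dilution. Here is what I would do.

1. Take 40–50 times your long-chain boundary as the starting estimate: 2.5 mg/mL becomes 100–125 mg/mL. Mass and monomer concentrations give the same ratio, so do not convert again for molecular weight.

2. Make fresh stock at 300 mg/mL. Mixed half and half, 200 mg/mL would only touch the bottom of that estimate.

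3. Spend seven vials on 0, 40, 60, 80, 100, 125 and 150 mg/mL. For 1 mL samples, use 0, 133, 200, 267, 333, 417 and 500 µL of stock, add water to 500 µL, and then add 500 µL of 0.2% colloid. This preserves your particle concentration, which affects the boundary.

4. Hold everything near 20 °C, since heating can change how PEG interacts with the particles.

5. Watch for rapid separation and sediment. Slowly growing branched aggregates are typical of long chains, and you should not require them here.

6. Use the remaining vials between the last negative and first positive. If all are negative, move upward using more concentrated colloid and a larger share of stock.

7. Dilute a positive sample below the boundary. Depletion flocs should come apart.

Support for the 40–50 factor is slim and does not distinguish between short PEG sizes. It is no scaling law and may fail for bare particles, other coatings or adsorbing polymers, so report the boundary you measure.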